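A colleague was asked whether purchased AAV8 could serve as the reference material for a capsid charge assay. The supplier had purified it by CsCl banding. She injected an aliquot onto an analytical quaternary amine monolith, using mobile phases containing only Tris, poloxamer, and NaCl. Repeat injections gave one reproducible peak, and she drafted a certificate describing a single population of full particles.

The certificate should wait for a run with 10 mM MgCl₂ in each mobile phase. Her magnesium-free conditions largely merge ordinary AAV8 with a later-eluting form that the supplier's CsCl step also retains. Substituting the usual 2 mM would leave the question open, because it is untested for this serotype. She should report any late peak separately and probe its intact particles for an exposed VP1 N-terminus, which distinguishes this form far more than deamidation does. Lower potency is only tentatively established, so claiming it would require her own genome-matched transduction assay.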